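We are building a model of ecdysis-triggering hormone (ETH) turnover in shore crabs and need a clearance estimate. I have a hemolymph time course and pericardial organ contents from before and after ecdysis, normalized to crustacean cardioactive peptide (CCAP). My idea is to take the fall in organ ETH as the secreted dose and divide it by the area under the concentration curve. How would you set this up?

Establish the dose first, because any error in it passes straight into clearance. ETH is concentrated on the organ's anterior and posterior bars, which are easily left behind around the molt. Such losses can imitate a fall of around 95%, so your dose might consist largely of uncollected tissue. Dividing by CCAP cannot repair this. It is spread across the organ, whereas a useful control must be lost along with ETH.

Check whether the bars were recorded as intact before extraction. If they were not, report the contents as recovered amounts, acknowledge possible stage-dependent loss, and derive neither dose nor clearance from them.

Then collect organs immediately either side of ecdysis, admit them solely on anatomical completeness, and record exclusions by stage. Express content per pair. It remains uncertain whether you will find a real decline.

Meanwhile, validate your hemolymph signal by HPLC co-elution with synthetic ETH. Peak concentration in nM times hemolymph volume in ml gives circulating pmol, which tests whether stores could supply the peak. Clearance needs an independent measurement.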